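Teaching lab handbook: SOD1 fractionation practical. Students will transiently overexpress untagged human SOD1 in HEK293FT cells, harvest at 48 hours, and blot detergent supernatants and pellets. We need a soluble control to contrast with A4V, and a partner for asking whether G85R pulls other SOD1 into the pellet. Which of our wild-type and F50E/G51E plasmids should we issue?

Issue wild type as the soluble control and starting partner. Under these conditions, F50E/G51E alone becomes about as insoluble as A4V.

1. Before term, fractionate wild type, F50E/G51E and A4V separately with the class protocol. Compare pellet-to-supernatant ratios over three repeats to establish each baseline.

2. Do not approve a plasmid by microscopy, because fluorescent fusions of the human monomer look soluble despite the untagged protein's pelleting.

3. If you want the monomer as a partner, try less DNA and fractionate again to see whether that helps. Induced insolubility requires a baseline near wild type that rises with G85R at equal total DNA.

4. If its baseline stays high, harvest with and without G85R at 24 and 48 hours. Fixed subtraction misleads, since co-expression lowers both insoluble amounts early, although both proteins pellet later.

5. Require separate evidence of association, such as retention in inclusions after 0.1% saponin for 30 minutes before fixation. Include single fusions and swapped tags, because tags can alter capture.

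For the class kit, label only wild type as the soluble control.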